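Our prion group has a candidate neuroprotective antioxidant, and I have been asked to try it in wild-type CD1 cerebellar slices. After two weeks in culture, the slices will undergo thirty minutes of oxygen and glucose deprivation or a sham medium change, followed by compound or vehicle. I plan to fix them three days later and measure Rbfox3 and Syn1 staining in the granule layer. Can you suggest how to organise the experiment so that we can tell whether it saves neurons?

Your three-day endpoint is suitable. CD1 cerebellar slices need to be kept for 20–24 weeks when the injury comes from RML infection, because prions take months to build up and detectable degeneration comes later still. Your insult is oxygen and glucose deprivation, which injures neurons over hours to days. Nothing has to accumulate for months first, so proceed with the ordinary short experiment.

Use four groups, crossing deprivation or sham with compound or vehicle, and spread each pup's slices across them. Keep the temperature and the duration of deprivation consistent, since both affect the severity of injury. Add the compound at the same point in recovery every time.

Fix all groups together and image them blind with identical settings. Average the stained area from three granule layer fields per slice, and account for the donor pup in your statistics. Confirm that deprived vehicle slices have lost signal relative to shams, then estimate how much of that loss the antioxidant prevents. Propidium iodide uptake in spare slices is a useful independent check on cell death.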